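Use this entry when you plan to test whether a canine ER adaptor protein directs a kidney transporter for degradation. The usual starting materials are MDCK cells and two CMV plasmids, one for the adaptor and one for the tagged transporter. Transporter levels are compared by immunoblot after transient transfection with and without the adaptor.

1. Transfect transporter plasmid at full, one-fifth and one-twentieth doses, with and without fixed adaptor. Strong expression can hide US11-directed MHC class I degradation in HeLa cells, so check for that risk here.
2. Equalize DNA with promoterless filler to keep transfections comparable.
3. Compare fractions lost, because greater loss after dilution reveals masking.
4. Before declaring resistance, require reduced expression per cell, a degraded sensitive control and no adaptor-dependent turnover by pulse-chase, since unchanged bands are inconclusive.
5. Default to the lowest reliably measurable transporter level.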